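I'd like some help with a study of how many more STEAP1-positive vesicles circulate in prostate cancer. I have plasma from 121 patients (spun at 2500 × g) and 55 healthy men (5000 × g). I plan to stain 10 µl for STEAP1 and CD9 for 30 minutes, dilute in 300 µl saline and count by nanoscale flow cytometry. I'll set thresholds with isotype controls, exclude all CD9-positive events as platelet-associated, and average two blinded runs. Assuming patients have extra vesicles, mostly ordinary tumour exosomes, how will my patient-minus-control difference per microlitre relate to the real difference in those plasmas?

For the measured difference to equal the real one, the extra vesicles must be detected, must survive the gating, and must sit on the same background in both groups.

Detection is the first difficulty. Exosomes are roughly 30–150 nm across, scatter very weakly and carry few copies of any one antigen. Nanoscale cytometers generally see only the larger, brighter end of that population, and polystyrene beads overstate sensitivity because they scatter much more than vesicles of equal size. Isotypes set a background threshold but reveal nothing about what falls below it. Near-complete detection would be needed for an absolute count, whereas a small minority is more likely.

The CD9 exclusion then removes much of what remains. Platelet vesicles do carry CD9, but it is also a standard exosome marker, common on those from prostate tumours. The larger exosomes that show detectable STEAP1 are also the likeliest to show detectable CD9. For illustration, detecting 10% and discarding half of those would leave 5% of the true excess. Subtracting controls cannot restore this, because the loss multiplies the difference itself.

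The spins also differ. Neither pellets exosomes appreciably, but 2500 × g leaves more platelet remnants and large debris in the patient plasma. The CD9 gate removes much of this, although any remainder that stains for STEAP1 would add a spurious excess, which could matter beside such a reduced signal.

The patient-minus-control difference will therefore most likely be a severe underestimate, plausibly by tenfold or more as a rough guide, and could be near zero. It describes only detectable STEAP1-positive, CD9-negative particles. A better design would identify platelet material with CD41 or CD61, retain CD9-positive events, match the centrifugation, and report calibrated size and fluorescence limits. Estimating the total excess would require a method sensitive to small vesicles, such as single-vesicle fluorescence imaging with measured recovery.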